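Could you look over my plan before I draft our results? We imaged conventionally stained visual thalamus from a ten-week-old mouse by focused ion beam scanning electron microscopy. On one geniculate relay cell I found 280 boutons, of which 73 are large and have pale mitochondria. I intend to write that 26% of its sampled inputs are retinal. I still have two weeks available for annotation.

Treat 26% as provisional, because interneuron dendritic terminals (F2 boutons) can look equally large and pale. Spend the first week examining every pale or ambiguous bouton, small ones included, and remove any that receives a synapse. Spend the second tracing the survivors. Discard those budding from dendrites with presynaptic sites, and retain those on axons with uniformly pale mitochondria. Then quote a putative range from retained/280 to (retained + unresolved)/280. Other groups' experience is inconsistent, so note how many of your 73 were F2 to learn whether it mattered here.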